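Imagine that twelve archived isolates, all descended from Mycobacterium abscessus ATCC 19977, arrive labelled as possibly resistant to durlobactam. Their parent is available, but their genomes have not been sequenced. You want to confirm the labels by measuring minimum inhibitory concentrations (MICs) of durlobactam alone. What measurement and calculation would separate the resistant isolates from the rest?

The natural first attempt is to run broth microdilution in 7H9, read it at three days and reject any isolate that resembles the parent. To see why this fails, consider how the numbers are made.

An MIC is the lowest concentration in a doubling series that prevents visible growth under specified conditions. Define R as the isolate's MIC divided by the parent's, measured under the same conditions. A one-well difference is ordinary variation, so an unchanged isolate can give R anywhere from one half to two. A useful assay must put resistant isolates outside that band.

In three-day 7H9 broth, loss of the penicillin-binding protein PonA1 gives R of two at most. On five-day 7H10 agar, it gives R above sixteen. Certain other resistant mutants give two in broth and four to eight on agar. The gap might stem from surface growth, incubation time or medium. Both classes fall inside the band in broth and outside it on agar, which makes agar dilution the assay to use.

The procedure follows from the values it must distinguish.

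1. The parent reads about 8 mg/L, moderate resistance 32 to 64 mg/L and PonA1 loss above 128 mg/L. Prepare 7H10 agar in 48-well plates with twofold steps from 1 to at least 128 mg/L, plus drug-free wells.

2. Bring all twelve isolates, the parent and a type strain control to OD600 0.05, and spot 15 µL per well.

3. Incubate for five days at 37 °C, confirm growth without drug, and read each MIC.

4. Calculate R. Growth at the highest concentration gives a lower bound, so over 128 divided by 8 is written as greater than sixteen.

5. Repeat the test, and record medium and reading time beside each value.

Adopt fourfold, the first step outside the band, as your working threshold. Confirm every isolate that repeatably reaches it on agar, and reject none on an unchanged broth MIC alone.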